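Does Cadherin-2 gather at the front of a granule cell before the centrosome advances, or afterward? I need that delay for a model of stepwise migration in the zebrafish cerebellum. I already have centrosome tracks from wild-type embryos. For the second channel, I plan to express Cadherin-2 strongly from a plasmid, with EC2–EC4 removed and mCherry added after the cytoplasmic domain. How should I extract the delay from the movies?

Change the construct first, or you may have no steps to time. A non-adhesive cadherin with its tail resembles a dominant negative that arrests migration, probably through competition for catenins. Keep your deletion, but substitute mCherry for the tail, sparing the charged residues beside the membrane. This version still associates with full-length cadherin. Evidence is limited, so verify colocalization and that bright cells move like unlabeled neighbors. Then cross-correlate the front third's share of cell fluorescence with centrosome speed, taking the peak's lag as your estimated delay.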